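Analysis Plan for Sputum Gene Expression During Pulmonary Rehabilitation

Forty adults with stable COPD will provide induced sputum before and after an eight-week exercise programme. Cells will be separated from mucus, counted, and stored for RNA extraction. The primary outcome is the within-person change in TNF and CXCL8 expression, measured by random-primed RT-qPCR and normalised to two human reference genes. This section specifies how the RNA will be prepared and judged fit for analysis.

Most laboratories would extract these pellets like cultured cells and add DNase if necessary. However, sputum bacteria probably survive chemical lysis, leaving DNA that inflates RNA estimates. Clearing it can take several digestions, which degrade RNA and remove about a third to half of total nucleic acid.

We will instead disrupt bacteria before DNA removal. Aliquots of one million cells will be vortexed for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads in 600 µL of RLT Plus, then centrifuged at 12,000 × g for 1 minute. Supernatants will pass through the RNeasy Plus gDNA eliminator, and RNA will be purified from the flow-through without DNase.

Because supporting evidence is limited, initial samples will be split and processed with and without beads. Acceptance requires no band on universal bacterial PCR without reverse transcription, alongside a clean no-template control.

Bacterial RNA confounds integrity numbers, so we will report ΔCt = Ct(long) − Ct(short) for comparably efficient 400 and 75 bp amplicons of one human housekeeping transcript. Larger values will indicate greater degradation.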